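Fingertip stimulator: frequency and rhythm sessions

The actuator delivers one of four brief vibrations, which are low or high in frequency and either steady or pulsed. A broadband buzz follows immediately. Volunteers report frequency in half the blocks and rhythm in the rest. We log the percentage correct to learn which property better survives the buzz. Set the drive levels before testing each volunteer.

Most people would choose one amplitude giving reasonable average accuracy. However, if the buzz hides low frequencies better, feeling nothing suggests "low" while revealing nothing about rhythm.

1. Mix masked vibrations equally with buzz-only trials, and ask whether a target occurred, to isolate detection.
2. Compute each vibration's d′ = z(hit rate) − z(false-alarm rate) at intermediate difficulty, where inequalities show.
3. Adjust amplitudes separately until detection matches, so that feeling nothing becomes uninformative.
4. Use those amplitudes for both judgements. Recheck detection during testing, since this correction is not well established.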